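A method that cannot resolve a group will count it as one.

At hyperexcitable fly synapses, small spontaneous voltage changes are taken as responses to single packets of transmitter. Several packets probably escape together, making the supposed unit too large. Dividing a stimulated response by that unit gives too few packets.

In brain recordings, similar responses are clustered to learn how many task variables neurons encode. The best-scoring answer tends to be too low, probably in part because clusters for correlated variables merge. The mechanisms differ, but both counts trust an unverified unit.

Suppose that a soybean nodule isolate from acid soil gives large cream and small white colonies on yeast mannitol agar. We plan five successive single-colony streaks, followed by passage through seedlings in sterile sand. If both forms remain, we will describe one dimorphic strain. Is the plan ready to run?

Each check treats one object as one individual, so companions that stay together will escape both. The colony corresponds to the spontaneous event or merged cluster, and its founders to the packets or variables inside. Two organisms could be reported as one.

The plan needs another step, because persistence cannot show dimorphism. Different bacteria can survive streaking together, probably in clumps, and can occupy one nodule. Vortex a colony at maximum speed for five minutes in buffer containing sodium deoxycholate, dilute enough to spare both types. Plate dilutions, wait at least a week, and subculture each form. Lines that breed true and differ genetically are separate strains. Consider dimorphism if the forms match genetically and dispersed cells still regenerate both.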